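When two proteins leave a sizing column separately, it is tempting to declare that they do not bind. But partners joined by opposite charges can come apart during the run, as salt weakens their attraction and dilution discourages reunion. More generally, a separation reports only the associations that outlast it.

**Exercise**

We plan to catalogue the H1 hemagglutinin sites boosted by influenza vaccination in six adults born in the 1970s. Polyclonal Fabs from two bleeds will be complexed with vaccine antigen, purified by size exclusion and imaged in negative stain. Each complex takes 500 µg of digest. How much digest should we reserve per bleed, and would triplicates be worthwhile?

**Solution**

This measurement also follows a separation, so the weakest binders will be underrepresented every time. The counterpart of the charged pair is an antibody recalled from an old infection, whose Fab holds the vaccine antigen poorly and is probably lost on the column. Triplicates could agree perfectly and all omit its site.

No buffer fix is established here. However, scant but direct evidence shows that such Fabs can appear on a strain resembling their priming antigen. Reserve 1.5 mg per bleed and spend it on three separate antigens: the vaccine H1, one from 1977–1986 and one from around 1999. Include both bleeds, making 36 complexes, and score a site as boosted if it emerges or increases on any antigen.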